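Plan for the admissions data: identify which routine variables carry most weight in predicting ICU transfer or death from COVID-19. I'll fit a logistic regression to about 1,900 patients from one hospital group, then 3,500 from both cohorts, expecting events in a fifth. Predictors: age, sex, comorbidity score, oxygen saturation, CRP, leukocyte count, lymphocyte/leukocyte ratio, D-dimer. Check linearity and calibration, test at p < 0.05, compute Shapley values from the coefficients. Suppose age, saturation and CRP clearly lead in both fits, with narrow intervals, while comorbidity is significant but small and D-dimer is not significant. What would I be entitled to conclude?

I count roughly 380 events in the first fit and 700 in the second, ample for eight predictors. So I'll ask what happened to the measurements on their way into the model.

Supplemental oxygen raises saturation as well as treating the patient, but that would usually blunt its predictive value, and it leads anyway. Routine anticoagulants and transport should do little to CRP or leukocyte counts compared with the spread caused by illness. D-dimer is more vulnerable, since reporting conventions differ about twofold and its distribution is very skewed. Mixed units could weaken a modest association, so I'd confirm them. Still, differences between cohorts wouldn't explain its weakness within the first, and the linearity check should reveal any need for a log scale.

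Pooling adds precision, but also builds in agreement, because the first 1,900 patients make up over half of the 3,500. That leaves the ranking valid for these patients, although I'd fit the other 1,600 alone before claiming replication.

Then I consider what adjustment and Shapley values do. Coefficient-based values multiply each coefficient by the patient's departure from the predictor's mean, so they restate the model on a common scale. Age overlaps with comorbidity, and CRP with D-dimer, which affects who gets credit. Overlap severe enough to destabilise the leaders should have widened their intervals, and those are narrow.

I'd conclude that, among these eight variables in these admitted patients, age, saturation and CRP carry the most weight in predicting ICU transfer or death, assuming the planned checks are satisfactory. Comorbidity adds a small contribution given the others. D-dimer shows no clear additional contribution, with its interval indicating how much remains plausible, though it may still predict outcome alone. I'd report this as a predictive ranking for the combined outcome, without claiming causation or validated performance elsewhere.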